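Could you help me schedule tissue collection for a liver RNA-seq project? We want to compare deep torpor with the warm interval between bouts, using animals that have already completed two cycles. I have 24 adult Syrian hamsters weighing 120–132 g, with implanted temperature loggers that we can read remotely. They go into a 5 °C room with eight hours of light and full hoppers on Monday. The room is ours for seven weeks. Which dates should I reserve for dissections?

Your dates depend on feeding. With full hoppers, onset takes roughly three months, so you would probably have nothing to collect. Food shortage brings it forward to about one month.

Get explicit approval for restriction in the cold, with weight-loss and bout-length limits for rewarming and refeeding, since failed arousals can kill. House singly with constant water and feed normally on days 0–20, keeping weights at 115–135 g. Keep all three weeks, because shorter acclimation appears to undermine repeated cycling. Remove hoards, leaving nests, and give 10 g on day 21, 5 g on day 22 and 3 g daily afterward.

Expect onset near day 31 and provisionally reserve weeks six and seven. Log temperature at least every 90 minutes, and sample each animal only after two spontaneous rewarmings. Watch torpid animals breathe for five minutes daily, calling the veterinarian immediately if you see no breaths.

These timings come from one laboratory and the food type is uncertain, so pilot one food. Underfeeding also changes liver transcription. If your question concerns well-fed hibernators, book several more months instead.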